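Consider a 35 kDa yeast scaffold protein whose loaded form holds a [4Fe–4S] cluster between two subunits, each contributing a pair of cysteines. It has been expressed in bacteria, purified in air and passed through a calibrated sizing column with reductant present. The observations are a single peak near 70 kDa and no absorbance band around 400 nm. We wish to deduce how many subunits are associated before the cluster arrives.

Begin with what generates each signal. Elution reflects size, while visible absorbance reflects cluster. An empty dimer is therefore large and colorless. But two monomers joined through their cysteines by a stray zinc ion are also large and colorless, and both species survive reductant. Since they predict identical data, the observations cannot establish the apo state. We need interventions for which their predictions differ.

The strongest follows from the fact that only a metal-linked dimer needs metal. Expose the protein to 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, for a night at room temperature; short EDTA exposure may be inadequate. Because dilution can also separate subunits, compare it with untreated protein at equal concentration, on the same column in degassed, reducing buffer. A metal bridge predicts a shift to 35 kDa.

A bridge also needs ligands. Replacing those cysteines with alanine should thus give monomer regardless of chelation. Misfolding could mimic this, so examine the variant by NMR or circular dichroism. Separately deleting any second cluster site tests whether the bridging site is sufficient.

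If cluster joins the subunits, supplying it should reverse the shift. Remove the chelator, incubate anaerobically overnight with 5 mM DTT and as much as a twelvefold excess of ferric chloride and sodium sulfide, and desalt. The prediction is colored dimer, colorless residual monomer, and a variant that remains monomeric.

Incomplete conversion determines the arithmetic. Among N subunits with a fraction f in dimers, there are fN/2 dimers. If they alone hold cluster, at n each, total iron is 4nfN/2. Iron per two subunits is then R = 4nf, giving n = R/(4f). Subtract nonbridging clusters from n. Measure iron and acid-labile sulfide without delay, since bridges can decay in hours even without oxygen.

Agreement throughout implies an apo monomer dimerized by its cluster, whereas survival of both mutation and verified stripping suggests a protein interface. Experimental support is narrow and the metal's identity unproven, so compare elemental compositions before and after chelation.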